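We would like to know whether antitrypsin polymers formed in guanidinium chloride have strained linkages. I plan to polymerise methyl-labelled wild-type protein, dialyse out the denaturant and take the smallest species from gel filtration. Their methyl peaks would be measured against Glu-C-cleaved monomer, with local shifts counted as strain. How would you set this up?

I would change the monomer first. Against small heat-induced polymers, Glu-C-cleaved protein shows what looks like strain at the bottom of sheet A, but the shifts come from its P5–P4 cut. Protein opened at P1–P1′ by chymotrypsin agrees with those polymers almost peak for peak. Whether it also fits denaturant-induced polymers better is unsettled, so begin with it and test the fit.

Treat 150 nmol of antitrypsin with 100 nmol of bovine chymotrypsin, scaling as needed to cover losses to covalent complex. After a night at 37 °C, stop the reaction with protease inhibitors. Separate the cleaved monomer on an anion exchanger, running 0–1 M NaCl in 20 mM Tris, pH 8.0. Dialyse it alongside the polymer and acquire both spectra at 328 K.

Check the overall agreement before interpreting individual peaks, then look at valines 145, 173, 311 and 321, which respond to the cut position. Take differences from the chymotrypsin product forward as your candidates for strain, and leave out any seen only against Glu-C material.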